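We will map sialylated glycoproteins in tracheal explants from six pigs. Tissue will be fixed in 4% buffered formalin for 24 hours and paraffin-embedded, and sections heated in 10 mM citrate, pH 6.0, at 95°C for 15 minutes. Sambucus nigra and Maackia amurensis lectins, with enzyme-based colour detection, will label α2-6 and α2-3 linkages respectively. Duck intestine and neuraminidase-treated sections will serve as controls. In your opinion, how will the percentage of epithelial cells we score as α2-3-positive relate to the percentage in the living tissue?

The first thing to consider is whether the sugars survive processing. Alcohols and xylene extract much of the glycolipid, including α2-3-sialylated gangliosides, and your controls would not reveal that loss. A cell carrying its α2-3 sialic acid mainly on lipids could therefore score negative. That would matter for a census of all potential virus receptors, but your target is glycoproteins, which formalin crosslinks in place with their glycans attached. Secreted surface mucus may wash away, but that should have little effect on a count of cells.

Heating in citrate could also remove sialic acid, since its linkage is acid-labile. However, efficient chemical release normally needs a pH near 2 and an hour or so of heating. Fifteen minutes at pH 6 should remove little, whereas turning a clearly positive cell negative would require losing most of its label. Retrieval is more likely to help by improving access after fixation.

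The remaining issue is the lectin's specificity. Maackia amurensis lectin I favours α2-3 sialic acid on N-acetyllactosamine, while lectin II favours the form common on O-linked glycans, and both can bind some sulfated structures. The choice can shift the count appreciably, so name the preparation, and ideally run both. Your neuraminidase-treated sections will expose binding unrelated to sialic acid, while duck intestine will show that a weak tracheal result is not simply failed staining.

I expect your neuraminidase-sensitive percentage to be a reasonable approximation of the percentage of living cells carrying α2-3-sialylated glycoproteins recognised by that lectin, perhaps slightly low because faint cells are missed. In pig trachea it will probably be small, with α2-6 staining predominating. Report it as glycoprotein staining, since the percentage carrying α2-3 sialic acid on any molecule could be higher.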